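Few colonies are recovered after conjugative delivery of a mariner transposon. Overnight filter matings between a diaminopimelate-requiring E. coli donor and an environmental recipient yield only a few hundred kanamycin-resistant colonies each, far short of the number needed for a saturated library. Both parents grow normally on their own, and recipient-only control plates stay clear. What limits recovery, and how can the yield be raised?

My best bet is that the recipient restricts the incoming DNA, although poor mating conditions are quicker to fix.

First, make sure the mating agar contains DAP (0.3 mM), or the donor will lyse. Wash antibiotics off log-phase donors, then compare donor:recipient ratios of 1:1, 4:1 and 1:4 for 6 hours and overnight. Try recipients heated at 42 to 45°C for 10 minutes, which can weaken restriction. Select without DAP, using the lowest kanamycin concentration that keeps controls clear.

Alongside, mate in a replicating broad-host-range plasmid with the same marker. Plenty of colonies would implicate transposition, so change the transposase promoter or try Tn5. Few would suggest transfer, restriction or marker expression, so try another marker, then a donor expressing the recipient's methyltransferases.

Once yields improve, pool many independent matings.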